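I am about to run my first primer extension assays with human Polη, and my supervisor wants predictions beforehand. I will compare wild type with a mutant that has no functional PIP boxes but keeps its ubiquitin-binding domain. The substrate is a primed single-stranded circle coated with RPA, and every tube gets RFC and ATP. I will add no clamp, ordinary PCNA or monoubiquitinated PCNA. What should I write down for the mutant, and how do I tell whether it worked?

Predict that both clamps will lower the mutant's extension. The natural guess is that it ignores PCNA and benefits a little from ubiquitin, but that would make a successful experiment look faulty. A loaded clamp probably hinders access to the primer, and the ubiquitin-binding domain cannot stimulate without a PIP box.

Get a clear, unsaturated no-clamp signal first. Then quantify the share of primers passing a chosen length and normalize to that lane. Success means normal basal activity, both mutant ratios under one, and both wild-type ratios over one.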